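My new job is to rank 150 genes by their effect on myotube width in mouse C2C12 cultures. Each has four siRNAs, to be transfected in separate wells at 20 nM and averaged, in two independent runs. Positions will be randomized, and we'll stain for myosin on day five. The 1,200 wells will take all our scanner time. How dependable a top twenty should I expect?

Most people would ask about uneven differentiation across the plate, but randomized positions should keep that from consistently favouring any gene.

I'm more interested in why all our capacity goes on separate readings that I'll immediately collapse. Tools with one common action and assorted unwanted ones can often be applied together for a similar score. Probably each unwanted action weakens with its share of the dose, while the common one is supplied by them all.

For me, the unwanted actions are off-target knockdowns. I should expect some of my twenty to owe their place to these, however well the runs match. Quadrupling the wells may not reduce that number, and it leaves me no scanner time to identify them.

In HeLa cells, a pool of four can rank genes as reproducibly as four averaged singles. I can only suspect the same of muscle cells, especially as labs disagree. I'll put a subset through both formats, twice each, and compare their correlations with an average of another company's siRNAs. Unless singles are convincingly better, I'll pool at 5 nM per sequence, run duplicates in 300 wells, and use the freed time to test my twenty with new sequences, one per well.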